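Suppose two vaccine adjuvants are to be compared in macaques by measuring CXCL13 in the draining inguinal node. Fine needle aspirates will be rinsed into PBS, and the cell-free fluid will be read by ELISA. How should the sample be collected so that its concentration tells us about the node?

These are immunized macaque nodes, so the best needle pass needs testing. Each reading sums material from tissue and blood. In healthy human level Va nodes, sampled by capillary action for Olink, the second pass's first flush outperforms the first's, with signal that blood alone cannot explain. Choosing pass one for cleanliness could therefore cost signal here.

Measure CXCL13 in both first flushes and an identically processed needle of matched blood in three or four animals. Keep pass one if it always matches or beats pass two and exceeds blood. Adopt pass two if it beats both.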